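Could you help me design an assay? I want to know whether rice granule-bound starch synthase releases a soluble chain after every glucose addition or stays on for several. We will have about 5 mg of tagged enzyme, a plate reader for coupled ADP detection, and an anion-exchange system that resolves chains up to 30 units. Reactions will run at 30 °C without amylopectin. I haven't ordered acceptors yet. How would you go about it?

Your enzyme lengthens its own substrate, so whichever acceptor you buy, it will soon be working on others. Reading a mechanism from one starting length assumes that all those chains are treated alike. If they aren't, a short chain can conceal what happens on long ones, and a fast-reacting product can look like one that was never released.

Barley's enzyme presents both problems. It looks distributive on short chains, lets seven-unit chains (DP7) accumulate, and appears processive from DP8, where activity nearly triples. Nobody knows why, so I can only suspect a similar switch in rice. If there is one, a brief maltotriose assay could give you a false negative, and maltoheptaose an inflated positive.

Order a series, therefore, from DP3 to DP10 if possible, and let the rates choose your acceptors. Measure initial rates with 10 mM of each and 1 mM ADP-glucose, looking for a jump. Then run one acceptor at or above it, or your longest if there is none, beside maltotriose. Use 5 mM acceptor and 7.5 mM donor, sampling from a few percent conversion until the donor runs out. Compare both profiles, at equal glucose incorporation, with a simulation of one addition per encounter that uses relative rates measured at subsaturating acceptor.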